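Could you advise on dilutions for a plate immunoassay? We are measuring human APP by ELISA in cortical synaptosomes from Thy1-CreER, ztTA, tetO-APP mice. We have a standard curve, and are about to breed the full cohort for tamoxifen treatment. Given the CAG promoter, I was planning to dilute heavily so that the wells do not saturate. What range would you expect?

Expect background readings. Although ztTA drives reporters well, it can fail completely with this driver and responder, whichever instrument you use. Breed with ROSA-LNL-tTA instead, anticipating two to three times endogenous total APP in whole cortex. The ranking comes from one laboratory, so verify it before expanding. Assay about four induced triples in serial dilutions, starting at the kit's minimum, beside untreated triples, nontransgenic tissue and a known positive. If only the positive responds, confirm absence in whole lysate with 6E10, then check excision and tTA transcripts.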